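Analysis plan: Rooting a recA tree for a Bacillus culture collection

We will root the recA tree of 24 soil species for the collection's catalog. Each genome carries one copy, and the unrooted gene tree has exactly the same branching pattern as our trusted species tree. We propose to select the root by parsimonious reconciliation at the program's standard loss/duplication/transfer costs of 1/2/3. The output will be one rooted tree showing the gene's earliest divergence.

The standard costs will be retained. Cost settings affect rooting when a gene tree conflicts with the species tree, so that candidate roots compete through different mixtures of duplications, transfers and losses. In simulated prokaryotic families with such histories, 1/2/5 yields more accurate roots than 1/2/3. Under heavy transfer, reconciliation roots are pushed toward the tips, and minimal ancestor deviation rooting is preferred.

Here there is one copy per species and the two topologies agree completely. Placing the gene root on the branch that holds the species root explains the entire tree by speciation, at a cost of zero. Any other position requires at least one event and therefore costs more under any positive settings. Raising the transfer cost to 5 would return the same root, and nothing in the tree indicates the transfer load that would call for a different method.

We will run the reconciliation once at 1/2/3 and enter the resulting zero-event rooted tree in the catalog.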